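Hidden Markov models are meant to divide an animal's track into sustained behaviours, such as roaming and dwelling. I've been reading how they fail when scatter is declared Gaussian. One wild frame then counts as overwhelming evidence, so the model explains it with a switch of state, and long bouts shatter.

Rodent satiety scores suffer similarly. Dividing the wait after a meal by its size sets both baseline waiting and leftover gut contents to zero. The meal gets credit for both, so small meals look unduly satisfying. Each method makes its estimate pay for an untested premise.

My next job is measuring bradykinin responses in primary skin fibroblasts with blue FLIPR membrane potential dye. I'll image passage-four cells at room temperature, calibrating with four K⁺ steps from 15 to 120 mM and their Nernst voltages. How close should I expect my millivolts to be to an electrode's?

I too am declaring part of the model known, leaving only the remainder to soak up any discrepancy. A membrane ruled by K⁺ is my Gaussian, or my zero baseline, and the dye's apparent charge is my bout length or satiety score. If other ions matter, the steps will move the voltage less than I claim, the dye will look weak, and responses will come out too large, possibly twofold or more. For these fibroblasts that's only a suspicion.

Unlike those analysts, I can't just loosen the model, because fluorescence alone won't separate small voltage steps from low sensitivity. Agreement within about 10% is possible if K⁺ dominates, though the evidence is thin. I'll fit log fluorescence ratio against log K⁺, intercept free, and compare the slope with the expected charge magnitude, 0.7. Reaching 1 would suggest underestimation. If it's well under 0.6, I'll record fluorescence under perforated-patch clamp before quoting millivolts.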